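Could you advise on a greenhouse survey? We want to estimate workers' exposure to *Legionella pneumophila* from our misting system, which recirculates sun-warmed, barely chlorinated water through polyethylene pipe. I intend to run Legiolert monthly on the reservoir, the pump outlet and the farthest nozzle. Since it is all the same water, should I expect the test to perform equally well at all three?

I wouldn't assume so. Shared water does not prevent one sampling point from giving mostly false positives, even repeatedly saturated trays, while another gives genuine ones. Other bacteria reacting with the substrate are the likely reason. The evidence comes from one port on a PVC loop under copper-silver treatment, so your misting line may or may not behave that way.

To find out, ask the lab to retain the first positive trays from all three points. Number the positive wells, draw five to ten per tray by lot, and test their contents by *L. pneumophila* qPCR. Add the target to one extra aliquot. If that doesn't amplify, the negatives are uninterpretable until you dilute or purify and try again. In later months, do this for any tray that is full, looks out of character or would change working practices.

Points that keep confirming can go into your exposure estimate, with occasional checks. If a point fails while its spike works, don't call it clean or scale its count down. Continue checking its wells and use plate culture for that point.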